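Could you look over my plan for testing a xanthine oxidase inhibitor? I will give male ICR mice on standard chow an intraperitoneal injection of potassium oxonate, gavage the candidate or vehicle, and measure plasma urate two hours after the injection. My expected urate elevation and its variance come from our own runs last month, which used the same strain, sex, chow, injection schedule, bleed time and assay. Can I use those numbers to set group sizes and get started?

Yes, you can. I would hesitate if you were using injection data to predict a response to oral oxonate. Even 1.5 g/kg by mouth twice a day for one to three days can leave ICR mice looking like saline controls four hours later, apparently because some uricase stays active. Supplementing with inosine gets them to just 120 µM or so. Yet seven daily oral doses of 250 mg/kg can raise urate without inosine in Kunming mice, accompanied by kidney damage. Experience is mixed across labs, so pilot the dosing and bleed time if you ever switch routes.

Your estimates come from your own lab under the very conditions you will use, so there is no extrapolation to test. Proceed normally.

1. Choose the smallest urate reduction worth detecting, d.
2. For 80% power at a two-sided 5% level, allow roughly 16 × (SD/d)² mice per group, using last month's standard deviation.
3. Randomize to saline plus vehicle, oxonate plus vehicle, and oxonate plus candidate.
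4. Assay the two-hour samples blind, and report the difference between the oxonate groups with its confidence interval.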